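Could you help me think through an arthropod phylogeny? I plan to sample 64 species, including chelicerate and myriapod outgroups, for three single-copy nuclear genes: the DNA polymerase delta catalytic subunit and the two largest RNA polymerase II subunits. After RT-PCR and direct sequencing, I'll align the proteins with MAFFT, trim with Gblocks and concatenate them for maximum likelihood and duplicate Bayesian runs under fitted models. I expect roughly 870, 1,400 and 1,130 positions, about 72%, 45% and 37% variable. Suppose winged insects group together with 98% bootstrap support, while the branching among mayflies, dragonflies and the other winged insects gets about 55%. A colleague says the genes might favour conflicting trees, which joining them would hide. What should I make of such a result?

Concatenation can conceal disagreement, so the question is whether that could alter either conclusion. The genes supply roughly 630, 630 and 420 variable positions. None dominates by count, although the faster polymerase delta is probably the most saturated at this depth.

Real differences in gene history could arise through incomplete lineage sorting or mistaken orthology. Paralogy is unlikely for these conserved single-copy genes, and a contaminating sequence would usually show up as one oddly placed species. Lineage sorting requires splits close together relative to population size. That is possible among mayflies, dragonflies and the remaining winged insects, but a branch short enough to allow it would also have accumulated few substitutions. Individual gene trees will probably differ there through sampling error alone.

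For conflict to undermine the winged-insect grouping, one gene would need a strong misleading signal that overwhelmed the others. That is unlikely for a group with 98% support and independent backing from morphology. At the 55% node, conflict could be contributing to the low value, but it would not change the interpretation, since both weak signal and opposing signals leave the branching unresolved.

The colleague's suggestion is cheaply checked by analysing each protein separately and looking for incompatible groupings with substantial support, roughly 70 to 80% or more. Different but weakly supported arrangements are the likeliest outcome, and would be no reason to abandon concatenation.

The result should thus be read as it stands: strong support for the monophyly of winged insects, and no resolution of the order in which mayflies, dragonflies and Neoptera diverged. That node is best reported as unresolved, even if the Bayesian posterior is higher. It does not demonstrate simultaneous divergence or gene conflict, and resolving it would probably require many more loci.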